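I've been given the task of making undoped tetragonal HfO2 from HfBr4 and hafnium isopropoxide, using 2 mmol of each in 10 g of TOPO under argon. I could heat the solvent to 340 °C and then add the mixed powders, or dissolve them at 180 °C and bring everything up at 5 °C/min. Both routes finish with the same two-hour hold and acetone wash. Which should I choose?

The routes end alike, but only the second lets the reactants experience intermediate temperatures. Where crystals can nucleate in that interval, identical final conditions needn't produce identical solids.

With HfCl4, the gradual route gives monoclinic rods, probably because nucleation below 340 °C favors lengthwise growth. Bromide may react over a different range, so I can only suspect the same outcome. Still, dissolving first could leave me with rods and the unjustified belief that bromide cannot give the phase I want.

I'll take the first route, because in the chloride system, dropping premixed solids into TOPO at 340–390 °C gives tetragonal dots, slightly smaller at the top of that range. I'll mix my powders in the glovebox and deliver them in one portion at 340 °C, with hard stirring and an argon counterflow, in the hood behind a shield. If the behavior carries over, diffraction should fit tetragonal hafnia and TEM should give an aspect ratio near 1.3. A ratio of 2 or more would send me to check the temperature during addition.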